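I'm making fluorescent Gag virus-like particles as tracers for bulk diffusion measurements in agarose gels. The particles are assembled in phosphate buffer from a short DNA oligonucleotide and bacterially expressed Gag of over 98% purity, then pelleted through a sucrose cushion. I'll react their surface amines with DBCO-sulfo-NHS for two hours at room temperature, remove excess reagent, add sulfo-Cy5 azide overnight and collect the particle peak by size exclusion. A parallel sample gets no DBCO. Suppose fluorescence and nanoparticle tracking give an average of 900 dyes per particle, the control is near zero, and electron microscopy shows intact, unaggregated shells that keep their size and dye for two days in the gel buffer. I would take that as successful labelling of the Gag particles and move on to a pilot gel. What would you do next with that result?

Cy5 in the particle fraction could be covalently attached, stuck to the shells or trapped inside them. Your sample without DBCO had the same opportunity to adsorb or trap dye, and it came out near zero, so the signal depends on the click chemistry. Any leftover DBCO reagent could also react with the azide, but that product is small and should separate on the column. If much had travelled loosely bound to the particles, I would expect it to come off during two days in gel buffer.

Is the dye on Gag, though? The NHS ester will label any accessible primary amine, which would matter in a preparation containing cell vesicles or serum proteins. Yours was assembled from protein of over 98% purity and a short oligonucleotide, whose bases react poorly with this reagent. It was then pelleted and separated by size, and microscopy shows the expected shells. There is very little else of that size to carry the signal. Unassembled Gag would diffuse quickly and distort a bulk measurement, but size exclusion should remove it, and the stable size and dye content argue against appreciable shedding.

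The number itself is plausible. A shell contains a few thousand Gag molecules, each with many lysines, so 900 dyes is less than one per protein. Tracking can miss particles, and neighbouring Cy5 molecules can quench one another, so I would treat the figure as approximate. That matters little here, because a diffusion coefficient comes from how the fluorescence profile spreads, and a constant error in brightness per particle cancels out.

Labelling does change the surface somewhat, replacing positive charges with bulky groups, but it has caused neither aggregation nor disassembly. Whether the particles move freely through your agarose is still unknown, and a gel is the most direct place to learn that.

I agree with your reading and see no reason for further characterization first. The Gag particles are very probably labelled as intended, so take this batch into the pilot gel.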